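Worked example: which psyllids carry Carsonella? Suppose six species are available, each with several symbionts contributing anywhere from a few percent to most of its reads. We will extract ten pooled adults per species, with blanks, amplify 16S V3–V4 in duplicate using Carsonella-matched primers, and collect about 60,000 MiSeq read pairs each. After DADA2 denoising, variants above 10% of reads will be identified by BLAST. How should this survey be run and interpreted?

Amplicon sequencing divides a library's reads among the bacteria that amplify, so each symbiont's share depends on how abundant its neighbours are. DADA2 resolves those reads into exact variants, but only the variants sent to BLAST receive a name.

Could the 10% cutoff discard real Carsonella? It would be harmless if Carsonella always dominated, but symbionts here can contribute just a few percent. At 3% of 60,000 read pairs, Carsonella would have roughly 1,800 before quality filtering, which is ample for detection, yet would fall far below the 6,000 needed for identification. A species rich in another symbiont would then be scored as lacking it. Matched primers help Carsonella amplify, but do not guarantee it a tenth of the library.

The survey should therefore keep the extraction and sequencing plan and drop the cutoff. Classify every denoised, non-chimeric variant, and confirm Carsonella candidates by BLAST against known sequences. Call a species positive when the variant appears in both PCR duplicates at counts well above those in the blanks. If a trace variant is identical to an abundant one from another species on the run, check it with a fresh extraction.

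Because Carsonella is the obligate primary symbiont of psyllids, all six species will probably be positive. Each positive establishes carriage in that pool, though not in all ten adults. Report any negative as “not detected” and follow it with a specific PCR before suggesting loss.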